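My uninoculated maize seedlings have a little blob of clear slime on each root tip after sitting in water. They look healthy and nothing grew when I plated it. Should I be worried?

No, that's almost certainly normal root cap mucilage. Maize root tips secrete a polysaccharide gel that lubricates their passage through soil, and in water it swells into a clear blob, usually holding shed border cells. Healthy seedlings and clean plates both fit, so carry on as planned.

If you're going to inoculate them, handle all the seedlings alike, because the mucilage can attract and trap bacteria. If it gets in the way, draw it off gently with a sterile pipette, though it will come back. I'd only suspect contamination if the slime or water turned cloudy or smelly, or the tips went brown and soft.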